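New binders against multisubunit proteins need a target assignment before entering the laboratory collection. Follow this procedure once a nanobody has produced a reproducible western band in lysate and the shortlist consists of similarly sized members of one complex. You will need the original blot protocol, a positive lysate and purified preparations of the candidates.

1. Run natural partners together as well as separately, with lysate alongside. This is the decisive step. Comigrating chains may reassemble after transfer, allowing a nanobody that needs a dimer, such as H2A–H2B, to give one tidy band yet miss both isolated subunits.
2. Use assembled complexes or equimolar mixtures, starting at 0.5–1 µg per subunit. Match amounts across lanes to make them comparable.
3. Separate partners' individual lanes, because spillover could create a misleading positive.
4. Follow the original protocol, because extra resolution could prevent reassembly. Verify transfer with Ponceau, and reserve duplicate lanes for detection reagents alone to reveal background.
5. Assign a single subunit only if it reacts alone. If only its mixture reacts, provisionally record partner dependence.
6. Confirm that assignment, since evidence for this behavior is limited. Overlay separately blotted subunits with partner or buffer, wash, and probe, expecting signal only with partner. Also compare subunits and complexes by ELISA, titrating the coating from about 10 µg/mL, with irrelevant-nanobody and coating controls.
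7. Pursue modifications or other targets after complexes also fail, since blank subunit lanes alone cannot justify that search.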